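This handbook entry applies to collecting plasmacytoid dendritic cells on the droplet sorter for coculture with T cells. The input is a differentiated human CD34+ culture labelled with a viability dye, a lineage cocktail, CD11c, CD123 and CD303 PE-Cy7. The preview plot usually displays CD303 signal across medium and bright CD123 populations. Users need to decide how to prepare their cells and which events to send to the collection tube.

1. Run a blocking pilot before sort day. CD123-medium cells can capture CD303 antibody nonspecifically despite ordinary Fc blocking, and could dominate your collection. A fluorescence-minus-one tube lacks that antibody and gives no warning.
2. Prepare unblocked, usual-block, human IgG, TruStain FcX and IgG-plus-FcX aliquots. The combination matters most, since one reagent may leave the false signal intact.
3. Include IgG plus monocyte blocker, because PE-Cy7 can also bind cells through its dye.
4. Begin with 2.5 µL of each reagent in 50 µL total, titrating IgG because stocks differ. Wait 15 minutes at room temperature and add antibodies directly, keeping the blockers present.
5. Inspect each CD123 population within live, lineage-negative, CD11c-negative events. Pick the treatment that strips CD303 signal from medium cells while leaving bright cells stained, since true recognition should survive.
6. Collect CD123-bright cells that remain CD303-positive. If medium cells stay positive, collect them separately and measure CLEC4C mRNA before trusting their label.
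7. Repeat the pilot for new protocols or conjugates. Supporting evidence is sparse, and CD64 is only the suspected receptor.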